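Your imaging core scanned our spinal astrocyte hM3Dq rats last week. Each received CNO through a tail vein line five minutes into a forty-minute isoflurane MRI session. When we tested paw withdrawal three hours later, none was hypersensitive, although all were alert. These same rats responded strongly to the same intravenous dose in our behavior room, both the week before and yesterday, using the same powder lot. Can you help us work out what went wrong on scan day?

My best bet is that they were anesthetized when the CNO took effect. Touch and movement (Aβ input) during the first minutes of spinal astrocyte Gq activation appear to set its direction: nociceptive synapses strengthen with that input and weaken without it. Your rats lay still for 35 minutes after dosing, so sensitization may never have been triggered, however alert they were later. Their responses before and since argue against failed expression or bad powder.

I would consider the causes in this order.

1. Anesthesia prevented induction, probably by removing sensory input, although isoflurane itself may contribute. The fix is to give CNO awake, let them move freely and scan once hypersensitivity is established, or to dose after full recovery if the scan doesn't need to capture the response.

2. The dose stayed in the line or leaked around the vein. Long MRI lines can hold several hundred microliters, potentially the whole dose. Check the scan log for flush volume, resistance or tail swelling, and for how the solution was prepared. Next time, confirm patency and flush with more than the measured dead volume.

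3. Cooling or stress blunted the response. Check the temperature and breathing records, hold the rats at about 37 °C, and allow at least 30 minutes of acclimation in your usual testing room after transport.

The quickest way to separate these is a mock scan on the bench. In four to six known responders, compare CNO given awake, CNO given five minutes into forty minutes of isoflurane without handling, and CNO given after recovery from the same anesthetic. Counterbalance the order, leave about a week between sessions, keep the rats warm, verify each flush, and test at one, three and five hours.

If only dosing under isoflurane fails, you have your answer. If all three work, look at the scanner line and transport.

If you must image the onset, consider awake scanning after habituation, or pair CNO under isoflurane with sciatic stimulation (50 Hz, 0.1 ms pulses, five minutes, at an intensity recruiting only Aβ fibers). Check that either produces hypersensitivity, since restraint also limits movement and stimulation may not restore the behavior. Include a stimulation-only control. Dexmedetomidine is a poor substitute here because it is analgesic and also keeps the rats still.

For now, don't interpret last week's scans as showing sensitization. The astrocytes may well have been activated, but with synaptic depression as the result.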